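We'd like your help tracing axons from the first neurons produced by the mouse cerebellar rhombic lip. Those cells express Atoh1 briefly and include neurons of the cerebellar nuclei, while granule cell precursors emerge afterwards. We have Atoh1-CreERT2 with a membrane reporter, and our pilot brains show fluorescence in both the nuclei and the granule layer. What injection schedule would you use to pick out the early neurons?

The usual approach is to inject earlier and trust the tamoxifen to clear, but recombination also depends on how much Cre each population makes. Activity can last a day or longer, so later cells with strong expression may label efficiently on the remaining drug. Granule precursors also keep expressing Atoh1. Injecting before expression begins could leave you with very few labelled neurons and still some granule cells.

First, stain embryos from both stages together for the oestrogen receptor domain and compare nuclear intensity at the same interval after dosing. I would not assume a rise in your line without that check.

Next, give separate, closely timed litters a single injection at successively later half-day intervals. After the granule layer has formed, count labelled cells as a fraction of each population. The populations that drop out first passed through Atoh1 expression earliest, however modest their initial coverage.

That identifies your targets. For clean axon tracing, select a driver expressed in those neurons and absent from the granule lineage, then confirm in mature tissue that granule cells remain unlabelled.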